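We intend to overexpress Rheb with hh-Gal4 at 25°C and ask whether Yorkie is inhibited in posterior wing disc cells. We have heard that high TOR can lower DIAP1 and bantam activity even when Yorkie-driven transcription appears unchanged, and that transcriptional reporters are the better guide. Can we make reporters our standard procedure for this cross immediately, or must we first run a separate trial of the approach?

Adopt them now. The effect is established for Rheb overexpression in larval wing discs, and reporters are the best available guide. The necessary controls belong within the experiment.

1. Set up fj-lacZ and 2B2C-lacZ crosses, each with Rheb, Yorkie RNAi and driver alone. Using several reporters keeps one insensitive line from deciding the answer.

2. Use hh-Gal4 at 25°C throughout, because differences in strength or timing could create disagreement between readouts.

3. Image DIAP1 or the bantam sensor together with the reporter, comparing posterior with anterior cells. Expect DIAP1 to drop strongly and bantam activity to decline, which alone would suggest Yorkie inhibition.

4. Check that each reporter falls with Yorkie RNAi. One that ignores knockdown is uninformative.

5. Read a fall with Rheb as pointing to reduced Yorkie output. Describe a steady signal as no detectable change, since long-lived lacZ could mask a modest decline.

6. When validated reporters hold steady, report the DIAP1 and bantam losses without attributing them to Yorkie. A bypass is likely, but present it as an interpretation.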